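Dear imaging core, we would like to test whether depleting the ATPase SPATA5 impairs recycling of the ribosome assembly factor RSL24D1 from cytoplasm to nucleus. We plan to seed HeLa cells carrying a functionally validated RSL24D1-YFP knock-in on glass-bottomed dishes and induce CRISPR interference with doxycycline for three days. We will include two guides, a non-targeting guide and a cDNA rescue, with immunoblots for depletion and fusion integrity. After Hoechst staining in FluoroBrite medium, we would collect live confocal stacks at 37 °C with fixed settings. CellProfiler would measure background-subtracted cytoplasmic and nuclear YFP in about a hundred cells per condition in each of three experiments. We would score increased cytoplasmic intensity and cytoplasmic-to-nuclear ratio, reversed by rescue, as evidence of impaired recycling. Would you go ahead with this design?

RSL24D1 leaves the nucleus on immature large ribosomal subunits and must be released before it can return. If SPATA5 drives that release, depletion should strand the fusion in the cytoplasm. If it does not, fluorescence should stay mainly nuclear and nucleolar, unless something else brightens the cytoplasm.

Free YFP is one candidate, because the microscope detects the fluorophore whether or not it remains attached. The fusion integrity blots address this, while the functionally validated knock-in makes overexpression or tag-driven mislocalisation unlikely. Nucleolar stress could raise the ratio simply by lowering nuclear signal, but the design also requires cytoplasmic intensity to rise at fixed settings. Confocal sectioning limits haze from bright nucleoli, and the stacks would reveal rounding or shrinkage severe enough to distort segmentation.

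Cellular autofluorescence can increase with stress and would survive subtraction of a cell-free background. However, it is usually modest under YFP excitation and tends to be granular, whereas retention on ribosomal particles should give a diffuse signal, often at the expense of the nucleoli. The planned images and separate compartment measurements allow that distinction. FluoroBrite keeps medium fluorescence low, and Hoechst is not appreciably excited at YFP wavelengths. Any contribution from doxycycline is shared by the induced non-targeting control, while two guides and rescue cover off-target repression.

A steady-state image does not directly show movement, so newly made protein that fails to enter the nucleus could also contribute, particularly after three days of depletion. That would require an additional import defect, however, and accumulation of an intact shuttling factor is the direct prediction of failed release. The proposed claim is evidence of impaired recycling, which does not require proof that SPATA5 itself extracts the protein.

Go ahead as planned. The risk that an artefact would raise both measures with both guides, leave the fusion intact and convincingly resemble redistribution appears low. A rescued increase would support impaired recycling with reasonably high confidence.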